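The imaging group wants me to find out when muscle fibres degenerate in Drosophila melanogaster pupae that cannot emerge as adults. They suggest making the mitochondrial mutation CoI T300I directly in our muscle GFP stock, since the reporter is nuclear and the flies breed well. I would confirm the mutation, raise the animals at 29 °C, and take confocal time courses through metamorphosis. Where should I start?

I'll start by sequencing CoIII in the reporter culture. T300I blocks emergence at 29 °C with leucine at residue 109, but most stocks have proline, which restores normal emergence. Good breeding can't distinguish them, and I could spend months preparing to film pupae that emerge perfectly well.

Unless the reporter carries leucine, I'll build the mutant in a maternal line that does and introduce GFP through males. I'll reserve the confocal after confirming both sites, a single mtDNA type, and failed emergence at 29 °C beside nuclear-matched controls.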